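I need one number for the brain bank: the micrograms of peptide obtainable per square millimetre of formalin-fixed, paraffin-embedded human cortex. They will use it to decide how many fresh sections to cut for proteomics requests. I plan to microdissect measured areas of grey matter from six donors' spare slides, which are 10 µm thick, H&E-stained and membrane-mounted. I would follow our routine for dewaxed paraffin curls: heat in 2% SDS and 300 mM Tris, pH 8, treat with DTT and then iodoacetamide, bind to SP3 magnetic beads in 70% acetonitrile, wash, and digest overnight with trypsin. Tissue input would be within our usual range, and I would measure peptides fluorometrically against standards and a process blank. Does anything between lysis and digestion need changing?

The routine already works on curls at this input, so I need to see what changes with these slides. SDS would inhibit trypsin, and DTT and iodoacetamide could interfere downstream, but the bead washes remove them. Concentrated Tris can separate from acetonitrile, though that mixture is unchanged from our working routine. Tris is also a primary amine that could register in an amine-reactive peptide assay, but my process blank covers that carryover, along with trypsin's contribution. The membrane should remain an insoluble scrap, with little protein sticking to it in hot SDS.

Eosin is fluorescent and absent from the blank. However, it binds protein noncovalently, so I expect hot SDS at pH 8 and the washes to remove most of it. Whether any remainder affects the reading depends on the assay wavelengths.

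Haematoxylin brings a metal mordant, usually aluminium, which binds tissue and could also interact with the beads' carboxylates. Staining also takes the section through aqueous and often acidic baths, and spare slides may have aged in air. Fixation should limit leaching, but I can't assume that extraction and digestion are unaffected. Neither standards nor a blank would reveal peptide that was never recovered, and six donors would share the same bias.

That might be tolerable for comparing stained samples with each other. But I am supplying an absolute yield, which the bank will apply to freshly cut, presumably unstained sections. If staining lowers recovery, they would cut more irreplaceable tissue than necessary for every request. An extra wash or a chelator wouldn't establish that the two materials yield the same amount, and it would move me away from the routine that the number should represent. Measuring the right material costs only about one section per donor.

I'll leave everything between lysis and digestion unchanged, and ask for a fresh, unstained 10 µm section from each of the six blocks. I'll dewax those, dissect measured grey matter using the H&E slides only as guides, and report that yield per square millimetre at 10 µm.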